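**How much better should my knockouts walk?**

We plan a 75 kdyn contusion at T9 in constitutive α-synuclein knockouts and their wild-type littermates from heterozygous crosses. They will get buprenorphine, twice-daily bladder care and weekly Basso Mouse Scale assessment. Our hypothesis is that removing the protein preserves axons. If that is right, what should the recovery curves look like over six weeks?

**Best answer**

Genetic background is the usual objection, but your littermates take care of it.

I'd look instead at the distance between what you care about and what you record. When an intervention touches the machinery that generates a readout, the readout can move against the biology. Intestinal organoids from colonised animals can look poor at pumping out a dye despite higher pump expression in the tissue, possibly because they make more of the enzymes that light it up.

Your axons need drive to produce steps, and injury probably uncovers a dopamine weakness that knockouts otherwise compensate for. Even if you are right, expect them to lag from about day 7 and be near 4 at three weeks, against 6 for controls, with normal activity, though the later course is uncertain.

Keep those drug-free curves, but add a challenge on days 7 and 14. Score both genotypes, inject the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally), and score again 15 minutes later. Transient knockout-only improvement without increased movement time would suggest weak drive to surviving circuits. Test your axon hypothesis by histology.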